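High-resolution mass spectrometry is used to assign formulas to the organic matter dissolved in water. Ions of almost equal mass merge, however, so a tidy peak attributed to a sulfur compound may also hold phosphorus or chlorine compounds that the assignment rules never considered.

Blots of brain extract have a comparable limit. Secreted amyloid precursor protein travels almost level with its full-length parent, and an antibody recognising both makes the secreted form seem too plentiful. In each case, one scale gives several species the same address.

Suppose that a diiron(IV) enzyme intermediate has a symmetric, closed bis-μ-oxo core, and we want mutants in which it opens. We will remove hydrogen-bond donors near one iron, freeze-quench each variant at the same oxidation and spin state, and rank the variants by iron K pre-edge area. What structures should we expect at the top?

This screen also sorts on one scale, and will group whatever scores alike. Area, like mass or mobility, has several possible owners: it grows with departure from centrosymmetry, whether the short bonds responsible are terminal or bridging. Calling every bright variant open could therefore overcount the successes.

Expect strongly distorted iron sites of undetermined topology. An asymmetric closed core can have about four times the calculated area of a symmetric one, equalling open cores, though how often it occurs is unknown. For each leading variant, obtain EXAFS and Mössbauer spectra and compare them with models of both kinds. Score it open when similar irons lie at least 3.2 Å apart, and distorted but closed when sharply different irons lie near 2.8–3.0 Å.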